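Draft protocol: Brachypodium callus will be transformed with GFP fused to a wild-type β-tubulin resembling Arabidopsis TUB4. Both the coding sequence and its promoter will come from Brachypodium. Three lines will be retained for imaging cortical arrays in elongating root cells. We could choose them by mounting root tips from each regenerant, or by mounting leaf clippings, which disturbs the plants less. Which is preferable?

Comments: Promoters borrowed from dicots can perform poorly in grasses, but yours is native. Notice instead that one option lets one tissue vouch for another. Making a tagged protein and fitting it into a filament are separate events, and the second may succeed in only part of an organism. Leaf clippings could thus leave you with three lines whose root arrays are invisible.

Arabidopsis sets the precedent. Its wild-type GFP-TUB4 enters shoot microtubules but stays in the root cytosol, whereas changing Thr166 to alanine labels roots strongly without reported harm to growth. Removal of a phosphorylation site probably explains this. Whether the problem or the cure extends to grasses needs testing, so choose by root tips and proceed as follows.

1. Locate the equivalent of Thr166 by alignment and, if it is conserved, make an alanine version.
2. Transform both versions in parallel, aiming for about ten lines each.
3. Look in elongating root cells for sharp filaments with little background, and confirm them by tubulin immunostaining.
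4. Retain the three clearest lines whose root growth and cell files match untransformed plants.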